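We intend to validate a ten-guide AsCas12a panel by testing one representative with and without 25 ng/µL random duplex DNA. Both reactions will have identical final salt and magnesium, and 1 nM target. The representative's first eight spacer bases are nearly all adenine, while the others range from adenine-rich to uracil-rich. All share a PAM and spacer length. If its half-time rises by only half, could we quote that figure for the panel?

A buffer change is the first thing many would suspect, but you have matched the salt and magnesium.

My concern is that one pairing of competitors is standing for ten. When two things need the same machinery, one can hold up the other, by an amount peculiar to that pair. With the transporter OCT1, some added drugs slow another's export, possibly by blocking it from within, so each pair needs measuring.

Your machinery is Cas12a, and the obstruction comes from sites with a PAM and matching seed. Your representative is likely to be among the least hindered, so the figure would probably flatter the panel.

Equal decoy frequencies don't make guides interchangeable. Seeds rich in purines and low in GC typically slow about 1.5-fold, while pyrimidine-rich seeds, especially uracil-rich ones, can slow severalfold. You could quote the result for that guide alone. Measure all ten in triplicate, subtract no-target controls, and divide each half-time with background by its half-time without. Redesign laggards to have at least five purines, mainly adenines, in the first eight bases, then retest them.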